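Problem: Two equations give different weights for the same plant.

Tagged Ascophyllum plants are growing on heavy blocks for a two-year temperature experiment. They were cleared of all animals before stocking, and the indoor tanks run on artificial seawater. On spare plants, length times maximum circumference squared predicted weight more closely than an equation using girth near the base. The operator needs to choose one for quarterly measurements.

Use length times maximum circumference squared. Gather each plant's shoots, tape the widest part of the bundle at constant tension, measure to the longest tip and apply your calibration.

Girth taken 2–3 cm above the holdfast earns its place on shores where mussels can settle. There, trapped shells swell the bundle, and freeing shoots from byssus threads breaks tagged plants. Cleaned plants in artificial seawater have no source of mussels, so their shoots will keep separating freely. Switching to the basal equation would only cost you precision.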